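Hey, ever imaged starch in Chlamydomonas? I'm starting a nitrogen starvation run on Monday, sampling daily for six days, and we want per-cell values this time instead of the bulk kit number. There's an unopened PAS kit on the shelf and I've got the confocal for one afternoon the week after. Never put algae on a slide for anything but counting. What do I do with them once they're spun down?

Fix and bank each day's pellet, then stain everything together. Give a few million cells 4% formaldehyde for 20 minutes, wash with methanol until the green disappears (chlorophyll fluorescence overlaps PAS), and store in methanol at −20°C.

Rehydrate and settle onto poly-L-lysine coverslips. Use periodic acid for 5 minutes, rinse, apply Schiff for 15, wash for 10 and mount. Trial spare cells this week, diluting the Schiff if starved ones stain solidly, and include amylase and no-periodate controls.

Excite at 561 nm, collect around 570 to 640 nm and lock settings on your brightest sample. Take stacks covering 100 cells per sample and measure background-subtracted integrated intensity per cell.

Freeze a parallel pellet daily for the bulk kit, which checks your trend and gives you a fallback.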